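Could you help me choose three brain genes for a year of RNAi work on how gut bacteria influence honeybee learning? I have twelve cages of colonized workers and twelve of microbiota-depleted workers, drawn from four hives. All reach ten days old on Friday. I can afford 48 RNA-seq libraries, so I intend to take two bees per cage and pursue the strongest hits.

Your strongest hits could reflect which bees you happened to catch. Some caged workers turn forager-like by day 8, and that state can involve roughly ten times as many brain genes as microbiota does. Establish each bee's state before committing libraries.

On Friday, randomly take about eight bees per cage, plus nurses and pollen foragers from your hives. Weigh bodies and guts, score hypopharyngeal glands blind, and freeze brains and unwashed abdomens at −80°C. Extract each abdomen in hexane for ten minutes and run GC–MS. Cluster relative hydrocarbon abundances using Euclidean distances and Ward's criterion, naming clusters from the hive bees. Forager-like bees should average lighter, with smaller glands.

Test whether colonization changes state using a binomial mixed model. If so, choose brains randomly and analyze with and without state. Otherwise, balance states across treatments. Fit expression ~ treatment + state + batch, with cage nested in hive as random effects.

For RNAi, favor genes whose response persists within a state, and confirm them in fresh cages first.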